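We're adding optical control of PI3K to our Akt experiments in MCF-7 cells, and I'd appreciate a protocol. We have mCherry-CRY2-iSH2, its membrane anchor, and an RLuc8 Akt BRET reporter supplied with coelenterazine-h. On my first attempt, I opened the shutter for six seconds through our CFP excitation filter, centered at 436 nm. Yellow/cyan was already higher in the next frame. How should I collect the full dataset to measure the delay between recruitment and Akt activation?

Driving CRY2 close to its absorption peak is customary, but that light also disturbs your reporter. Several seconds near 440 nm can reduce cyan output from RLuc8 and coelenterazine-h, with recovery taking up to about two minutes. Yellow does not fall in proportion, so the ratio climbs whether or not Akt responds. Your first recording therefore cannot establish the delay.

Swap the CFP filter for a narrow 490 nm filter, and shorten the exposure to 100 ms. Use only the red channel to select fields. Try roughly 55 µW/cm², then adjust to the weakest pulse that dependably moves the fusion from cytoplasm to membrane.

These settings come from HeLa cells, so verify them in your line. Prepare reporter-only MCF-7 cells, add substrate, and flash them identically. Examine both raw channels and require a steady ratio. You need this control because real energy transfer also takes light from cyan. If its ratio jumps, check for filter leakage and lower the dose. Once it stays flat, time the Akt rise relative to mCherry recruitment.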